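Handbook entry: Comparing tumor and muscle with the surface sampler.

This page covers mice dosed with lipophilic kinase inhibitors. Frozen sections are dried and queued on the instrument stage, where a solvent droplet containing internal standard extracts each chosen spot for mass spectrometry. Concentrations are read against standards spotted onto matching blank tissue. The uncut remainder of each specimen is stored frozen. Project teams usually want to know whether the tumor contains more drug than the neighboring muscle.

1. Assay conventional homogenates of both tissues from the same mice. Spotted standards miss earlier losses and unreleased drug, which can differ enough between tissues to reverse their order.
2. Calculate f = surface concentration / homogenate concentration, taking a geometric mean across mice for each tissue. One pooled factor would leave the bias intact.
3. Multiply the raw tumor-to-muscle ratio by f(muscle) / f(tumor). Propagate both uncertainties, since both factors are estimates.
4. Without homogenates or equivalent recovery evidence, leave the ranking unresolved, because consistent readings establish only precision.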